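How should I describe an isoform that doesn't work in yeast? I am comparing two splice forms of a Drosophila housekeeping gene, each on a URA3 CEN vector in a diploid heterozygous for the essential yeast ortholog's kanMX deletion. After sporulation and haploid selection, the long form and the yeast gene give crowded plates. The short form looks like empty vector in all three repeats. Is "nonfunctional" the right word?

Not yet, because you need tetrads to call that negative. A slowly growing rescued strain can disappear into the background on selection plates, and repeating the assay repeats that weakness. Your crowded plates establish only that robust rescue is visible. As a loose estimate, a third of true rescues can be missed, and even yeast's own genes sometimes are. Support for that number is slim and not every lab sees the problem, so test it on your strain.

Dissect the short-form, native-gene and vector diploids on YPD, twenty tetrads each to begin with. Leave them a week, then replicate onto G418, 5-FOA and medium without uracil. Continue until about fifteen spores are Ura+ and G418-sensitive, which implies that a similar number of deletion spores got the plasmid.

If Ura+, G418-resistant, 5-FOA-sensitive spores keep appearing, the isoform complements. Three survivors in a tetrad count, and colonies consistently smaller than native-rescued ones indicate partial complementation.

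If none appear, with native rescue and no vector rescue, write "does not complement in yeast". Expression or localization could still explain that result.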